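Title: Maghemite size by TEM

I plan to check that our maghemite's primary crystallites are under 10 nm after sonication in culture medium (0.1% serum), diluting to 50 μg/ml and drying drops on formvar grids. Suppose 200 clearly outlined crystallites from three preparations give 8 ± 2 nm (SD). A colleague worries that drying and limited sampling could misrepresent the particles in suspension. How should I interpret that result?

Drying can pile particles together, which would matter if you were measuring agglomerate size in suspension. It does not resize solid maghemite crystallites, and you are measuring clearly outlined individuals. Sampling is also adequate: 200 measurements give a standard error of roughly 0.14 nm if the three preparations agree, so even several times that uncertainty would leave the mean below 10 nm.

The spread does imply a tail above 10 nm, roughly one crystallite in six for a normal distribution. Report the primary crystallite diameter as 8 ± 2 nm (SD), confirming that the mean, and most individual crystallites, are under 10 nm after sonication in your medium.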